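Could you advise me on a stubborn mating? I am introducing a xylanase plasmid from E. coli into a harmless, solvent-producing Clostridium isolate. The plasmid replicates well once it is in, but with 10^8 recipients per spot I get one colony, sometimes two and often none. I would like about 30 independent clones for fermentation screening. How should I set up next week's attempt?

Your efficiency is near 10^-8, so budget at least three billion recipients across separate matings. Before scaling up, test a brief recipient stress. Don't assume heat is best: in Fusobacterium animalis, ethanol can give around four times the transfer where heat offers no clear benefit. Support for that is limited, and your organism may differ.

Divide several independent cultures into three portions. Leave one alone, hold one at 42°C for 15 minutes, and give one 12% (vol/vol) ethanol for 15 minutes. Wash, then add donor. Measure survival and adopt whichever gives the most colonies, since killing recipients can inflate per-recipient efficiency.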